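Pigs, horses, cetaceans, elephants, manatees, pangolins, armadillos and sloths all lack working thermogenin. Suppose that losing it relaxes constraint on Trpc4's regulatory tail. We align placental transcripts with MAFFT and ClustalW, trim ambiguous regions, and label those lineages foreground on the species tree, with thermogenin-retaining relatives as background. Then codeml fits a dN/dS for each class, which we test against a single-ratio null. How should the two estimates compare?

Relaxed constraint lets amino acid changes persist that selection would otherwise remove, so dN/dS in the affected codons should rise towards one. The size of the measured rise depends on what each processing step does to those codons.

Alignment and trimming remove unreliable columns, but they also preferentially remove divergent sequence, and a regulatory tail is more exposed to this than the membrane-spanning core. Differences in transcript splicing can add gaps there too. Fitting one ratio across the remaining sequence then averages the tail with the conserved channel. As a rough illustration, a rise from 0.10 to 0.30 in a quarter of the codons, with the rest at 0.04, moves the overall ratio from about 0.055 to 0.105. Erasing that difference would require losing most of the affected sites. Placental Trpc4 orthologues should be similar enough for most of the tail to align, so attenuation is much likelier than disappearance.

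Branch labelling also does more than mark thermogenin loss. It pools several large, long-lived animals, whose generally smaller effective populations weaken purifying selection across the genome. Two ratios cannot separate this from a Trpc4-specific effect. Multiple independent losses and the use of retaining relatives as background reduce the influence of any one clade, although a shared increase of some tens of percent remains plausible. To reverse the predicted ordering, however, the bias would have to favour a higher background ratio, whereas here it probably runs the other way. It matters chiefly when attributing a small excess to thermogenin loss.

Under the stated supposition, the foreground dN/dS should exceed the background estimate, with both probably well below one. The two-ratio model should be favoured if enough substitutions have accumulated, requiring twice the log-likelihood gain to exceed 3.84 with one degree of freedom. The contrast should be sharper in the tail alone than across the whole coding sequence.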